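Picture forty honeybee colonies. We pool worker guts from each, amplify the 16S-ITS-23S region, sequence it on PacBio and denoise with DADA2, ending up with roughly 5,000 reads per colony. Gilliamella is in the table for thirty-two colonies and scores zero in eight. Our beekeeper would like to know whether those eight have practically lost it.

What catches a specialist's eye is that all eight zeros rest on one long amplicon workflow. Such a workflow can overlook a genus at ten percent or more, even while finding it in the hive next door. So five thousand reads buy you no ceiling, and neither do thirty-two positives.

Tell the beekeeper, "Not detected, abundance unknown." Then sequence V3–V4 from the same DNA, with positive controls and blanks. If Gilliamella clearly exceeds the blanks, your zero was false. Not every lab sees such losses, so test yours with a known mix of bee isolates.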